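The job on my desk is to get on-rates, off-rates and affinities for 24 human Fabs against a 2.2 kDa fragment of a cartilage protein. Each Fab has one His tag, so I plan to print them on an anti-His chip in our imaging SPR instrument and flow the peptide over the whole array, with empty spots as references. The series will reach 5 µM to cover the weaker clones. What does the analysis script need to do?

My script shouldn't send every spot straight to a global 1:1 fit. In conventional flow-cell SPR with this capture, some Fab-peptide pairs give a response that turns downward during injection at high concentrations, even after double referencing. My array holds the Fabs the same way, so I'll plan for the same behavior. A 1:1 association curve only rises and levels off, so it cannot describe those data.

I therefore need to see each clone's top concentrations first and set a cutoff ahead of any decline. I'll collect duplicate two-fold dilutions and subtract both the empty spots and the buffer runs.

The script should fit each retained rise to y = Beq × (1 − exp(−kobs × t)), with Beq as the plateau, and take kon from the slope of kobs against peptide concentration. Dissociation gets its own exponential fit for koff, decaying to zero unless the artifact has displaced the final baseline, in which case I'll free the offset.

I'll write it with an adjustable cutoff for every curve and have it report KD = koff/kon from the two separate fits.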